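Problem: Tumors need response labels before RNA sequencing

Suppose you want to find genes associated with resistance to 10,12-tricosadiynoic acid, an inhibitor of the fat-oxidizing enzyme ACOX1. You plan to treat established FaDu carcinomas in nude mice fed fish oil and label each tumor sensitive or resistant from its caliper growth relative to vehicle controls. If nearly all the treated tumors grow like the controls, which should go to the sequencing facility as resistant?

Assign no labels from growth alone. In this model on fish oil, treatment reduces the non-necrotic cancer cells found in sections while leaving no detectable mark on caliper size. Your "resistant" set could therefore contain responding tumors, and the gene list would inherit that error.

At harvest, freeze a piece of each tumor for RNA and fix a complete cross-section for paraffin embedding. Stain for nuclei and for pan-keratin, which identifies the carcinoma cells. Count non-necrotic, positive cells across whole, coded sections, and compare them with vehicle tumors from the same diet and day. Recut where differences coincide with tears, and confirm at several depths. Treat individual labels as provisional, since sections only sample a tumor.

Users sometimes ask, "Why wouldn't the tumors get smaller, and do I have to know that first?"

The reason is unresolved. Fluid and dead material may fill the space, or calipers may be too imprecise while tearing and scoring bias enlarge the difference on slides. Blind counts on intact sections are the right next step under either explanation. Keep the RNA samples frozen until you have those counts beside the sizes.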